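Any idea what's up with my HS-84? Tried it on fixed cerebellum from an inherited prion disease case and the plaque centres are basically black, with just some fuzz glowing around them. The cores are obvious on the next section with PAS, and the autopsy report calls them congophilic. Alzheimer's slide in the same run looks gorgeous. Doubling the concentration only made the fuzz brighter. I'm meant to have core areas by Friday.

My best bet is that HS-84 isn't reporting the cores, even though they're real amyloid. In cerebellum with the PRNP F198S mutation, HS-84 and pFTAA can leave PrP cores dark, possibly because of the filament fold, and light up a rim that is probably co-deposited Aβ. This differs between variants, so check your case's mutation. Alternatively, formic acid decontamination may have disrupted the amyloid, or the dye may be penetrating poorly or quenching itself.

1. For Friday, measure cores on PAS, using one threshold and checking outlines by eye. HS-84 would give you halo areas.
2. Stain a neighbouring section with thioflavin S or Congo red. Positive cores point to an HS-84 limitation. If they're negative, check the processing record, since the report may describe an untreated block.
3. Immunostain for Aβ and mid-region PrP (such as 3F4) to identify fuzz and cores. Exclude Aβ rims from your outlines, as thioflavin S and Congo red bind Aβ too.

If it's still unexplained, try HS-84 overnight on one section and tenfold diluted on another. Filling in overnight suggests poor access, while brightening on dilution suggests quenching. Keep prion precautions throughout, as fixation doesn't remove infectivity.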